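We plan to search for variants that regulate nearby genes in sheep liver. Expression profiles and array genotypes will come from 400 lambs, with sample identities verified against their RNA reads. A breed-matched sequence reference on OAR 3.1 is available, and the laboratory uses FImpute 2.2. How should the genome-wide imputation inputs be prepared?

Sample swaps are the classic hazard in expression mapping, but the identity check covers them. More relevant is that each test relies on one small portion of an estimated dataset. If that portion holds exceptional variety and few direct readings, its estimates will be weak, and good performance elsewhere cannot compensate.

A gene surrounded by dense sequence variation and scanty array markers may thus appear to lack a local regulator, probably because the markers cannot separate the haplotypes. With FImpute, one such neighbourhood can also terminate the run for every gene on the chromosome.

Preparation therefore starts with locating these neighbourhoods. Tally variants and markers in 1-Mb bins, and flag those with few markers and many variants for their chromosome. Omit chromosome 10's 70–74 Mb block from both genotype sets and the map, and renumber the indices. If another chromosome aborts, retry without its most extreme flagged block. Record genes in omitted blocks as untested, and attach an accuracy warning to those in the other flagged bins.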